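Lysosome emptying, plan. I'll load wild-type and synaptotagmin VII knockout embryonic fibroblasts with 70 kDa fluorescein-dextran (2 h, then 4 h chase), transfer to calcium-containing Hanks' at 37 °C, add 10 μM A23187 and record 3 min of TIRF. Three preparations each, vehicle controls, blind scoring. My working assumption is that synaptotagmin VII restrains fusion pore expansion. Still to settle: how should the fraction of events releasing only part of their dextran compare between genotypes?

The fraction of partial events should be lower in the knockout than in wild type. If synaptotagmin VII restrains expansion, wild-type pores will more often stay narrow and reseal before the lysosome empties. A 70 kDa dextran, roughly 6 nm in radius, leaves slowly through such a pore, so a fluorescent spot should remain after the released dye disperses. Without that restraint, more pores should widen enough to discharge everything, and the spot should fall to background.

Fluorescein brightens when the acidic lumen neutralises, so I'll judge release by the spreading cloud and the residual spot, since brightening alone shows only that a pore opened. This happens in both genotypes and makes retained dextran easier to see, so it should not reverse the comparison. Any difference in the number of fusions is handled by expressing partial events as a fraction of all releasing events in each preparation.

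The assumption predicts a shift towards complete emptying in the knockout, and the recordings will supply its size.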